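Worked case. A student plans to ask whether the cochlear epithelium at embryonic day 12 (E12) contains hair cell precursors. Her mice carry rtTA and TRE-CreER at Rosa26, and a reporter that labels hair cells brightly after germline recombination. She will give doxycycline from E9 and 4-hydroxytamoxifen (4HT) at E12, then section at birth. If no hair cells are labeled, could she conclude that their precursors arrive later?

A reporter that fails in hair cells is the usual concern, but germline recombination excludes it. Less obvious is that her negative result relies on a promoter still working after lying unused through early development. Promoters so treated can become uninducible, probably by epigenetic silencing.

Her Tet promoter first meets doxycycline at E9. In retina, the same alleles give little or no labeling with starts after about E5. If the cochlea shares this behavior, precursors could be present but lack CreER, and she would mistake them for absent.

She therefore cannot draw that conclusion. Retinal labeling requires doxycycline by E2–E4, long before recombination, and more 4HT is no substitute. She should test whether the ear needs this too, comparing E3 and E9 starts at a trial concentration of 1 mg/mL through E13, with equal 4HT at E12 and doxycycline-only controls. If labeling above background appears only with the E3 start, she should map the lineage on that schedule.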